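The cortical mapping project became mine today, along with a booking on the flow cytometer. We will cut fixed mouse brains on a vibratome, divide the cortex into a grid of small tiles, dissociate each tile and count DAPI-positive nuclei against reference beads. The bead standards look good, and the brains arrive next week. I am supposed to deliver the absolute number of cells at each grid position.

Beads cannot reveal nuclei that never reached the tube. Sectioning and fine dissection can invisibly cost a quarter or more, whichever instrument does the counting. I'll leave one hemisphere per mouse unsliced and count its whole cortex on the same cytometer, with matching borders and white matter treatment. Then I'll multiply each tile by that animal's ratio of intact total to summed tiles before averaging, assuming symmetry and evenly shared loss. The usual fallback of roughly 1.4 may not suit vibratome tiles, so I need my own ratios.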